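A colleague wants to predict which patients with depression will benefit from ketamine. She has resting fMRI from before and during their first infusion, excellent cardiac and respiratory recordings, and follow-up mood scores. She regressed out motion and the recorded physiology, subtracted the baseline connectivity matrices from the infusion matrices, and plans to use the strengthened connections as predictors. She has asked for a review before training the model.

The list of strengthened connections needs checking first. Ketamine can add spatially structured artefacts that survive even excellent physiological regression and pass for stronger coupling. Once independent component analysis (ICA) removes them, the predominant change can become a decrease. Her model could end up learning patients' bodily reactions to the infusion.

I would ask for three revisions.

First, decompose every run with spatial ICA, label noise with FIX, and inspect the labels in both conditions. Remove those time courses, the physiological terms and 24 motion terms in one regression, with data and regressors both high-passed at 0.01 Hz.

Second, rebuild the predictors, atanh(r_infusion) − atanh(r_baseline), using motion plus each of physiology, tissue signals and ICA separately. Tabulate increases, decreases and overlap after false discovery rate correction. Few increases may be shared.

Third, add phase-randomised copies of the ICA and physiological regressors to the tissue model, each correlating with its original below 0.1 in magnitude. If increases persist, regressor count does not explain a reversal.

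She should train on the combined clean-up and show whether predictions hold under the others, since ICA can also discard neural signal.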